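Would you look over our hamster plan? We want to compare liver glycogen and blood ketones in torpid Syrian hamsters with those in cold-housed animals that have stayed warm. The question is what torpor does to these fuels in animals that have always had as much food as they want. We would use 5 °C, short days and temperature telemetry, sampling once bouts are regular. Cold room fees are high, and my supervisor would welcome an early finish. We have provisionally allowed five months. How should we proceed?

Keep food freely available to every animal for the whole experiment. Your question concerns well-fed hamsters, and underfeeding itself alters liver glycogen and ketones.

The roughly three-month wait is worth trying to shorten when a deadline presses and nutritional state does not matter. In one outbred stock, three weeks of cold and short days followed by stepped rations brings hibernation about a month after cooling starts. Whatever produces that earlier onset, the rations would change the very fuels you are measuring. Rationing the controls too would still leave you studying underfed animals.

Hold the room at 5 °C with 8 hours of light, and use one diet throughout. Log core temperature at least every 90 minutes, and agree in advance when to warm and feed an animal that fails to arouse. Wait for repeated bouts with spontaneous rewarming, then sample at a consistent point in torpor. Sample the warm controls after a similar time in the cold, matching them for sex and starting weight.

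Tell your supervisor to expect onset at around three months, and confirm the five-month booking.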